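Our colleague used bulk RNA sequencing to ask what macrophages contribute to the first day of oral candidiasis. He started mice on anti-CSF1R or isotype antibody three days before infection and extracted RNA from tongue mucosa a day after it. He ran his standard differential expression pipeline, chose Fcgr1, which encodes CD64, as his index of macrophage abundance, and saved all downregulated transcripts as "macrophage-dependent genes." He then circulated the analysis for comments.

The label probably credits the wrong cell. Macrophage clearance in other organs does not predict what happens in infected tongue, where this brief blockade strips out Langerin⁺ dendritic cells and largely spares Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells. Fcgr1 cannot settle the matter, since those dendritic cells are themselves CD64-high.

He should rename the genes "responsive to CSF1R blockade," which also allows for changes within surviving cells. Because the pattern is only thinly documented, he should then obtain absolute Langerin⁺ and Langerin⁻ counts from matched infected mice given each antibody before naming a cellular source.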